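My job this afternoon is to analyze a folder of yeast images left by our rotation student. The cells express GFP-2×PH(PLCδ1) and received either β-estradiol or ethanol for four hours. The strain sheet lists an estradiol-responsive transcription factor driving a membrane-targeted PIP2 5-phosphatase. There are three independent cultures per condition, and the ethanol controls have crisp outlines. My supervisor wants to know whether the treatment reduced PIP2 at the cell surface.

A fluorescent outline reflects the PIP2 that the probe can capture, possibly including lipid it has won from a competitor. That is why, for a PIP2-binding drug, I would lower the lipid partway before trusting an unchanged image. Here, though, estradiol switches on a phosphatase that destroys PIP2. The treatment does not depend on a drug outcompeting the probe, so the existing images suit the question. I will score them blind, subtract the treated percentage of outlined cells from the ethanol percentage, and report a reproducible drop as reduced surface PIP2.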